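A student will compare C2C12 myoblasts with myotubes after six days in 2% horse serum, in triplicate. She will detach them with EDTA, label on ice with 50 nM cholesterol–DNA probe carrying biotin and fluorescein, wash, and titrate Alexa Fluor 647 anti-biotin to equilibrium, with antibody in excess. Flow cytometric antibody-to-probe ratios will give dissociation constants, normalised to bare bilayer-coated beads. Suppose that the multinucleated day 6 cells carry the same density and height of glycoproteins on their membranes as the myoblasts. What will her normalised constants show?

The most obvious difference between her samples is cell size, so it is worth asking whether the lower surface-to-volume ratio of fused cells could imitate reduced crowding. The antibody encounters only the few tens of nanometres around each probe, and at that scale both cell types are effectively flat. A larger cell carries more probe and binds more antibody, but the ratio removes that, and the dissociation constant comes from the concentration giving half-saturation, whatever the plateau brightness. Size could matter if the extra membrane depleted free antibody, but she has antibody in excess. Labelling on ice also limits internalisation, so cell volume has little way to enter the result.

The other thing I would consider is which cells reach the detector. Day 6 cultures retain mononucleated cells, and large myotubes are more easily lost during detachment, straining and singlet gating. This would shift the constant only if those remaining cells both dominated the events and differed appreciably in crowding, and nothing given suggests such a difference. It does affect whether she can call the measurement a myotube value, so she should check the suspension under a microscope and identify multinucleated events with a DNA stain. EDTA itself should leave the glycoproteins intact, as it involves no proteolysis.

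With the same glycoprotein density and height, her normalised constants should be about the same for myoblasts and myotubes. Both should lie above 1, because the glycocalyx hinders antibody binding relative to bare beads, and the day 6 to myoblast ratio should be close to 1. The fused cells may be much brighter in both channels, but their size should not produce an apparent fall in crowding.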